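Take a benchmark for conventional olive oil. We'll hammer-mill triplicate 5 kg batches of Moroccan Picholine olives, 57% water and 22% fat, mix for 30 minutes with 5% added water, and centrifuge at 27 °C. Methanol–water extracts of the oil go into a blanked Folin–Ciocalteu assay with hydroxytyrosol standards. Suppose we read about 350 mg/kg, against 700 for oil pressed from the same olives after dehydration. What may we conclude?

My first thought is that the added water could wash phenolics out of the oil and make the benchmark unfairly low. But 5 kg of these olives already holds 2.85 kg of water against 1.1 kg of fat, and I am adding only 0.25 kg. That enlarges the aqueous phase by about 9%. Even for compounds that strongly prefer water, simple partitioning would lower their concentration in the oil by only about 8%. Without the addition I might read roughly 380 mg/kg, which is nowhere near 700. The fruit's own water is the much larger sink, and losing phenolics to it is a real feature of conventional extraction.

I also wonder about Folin–Ciocalteu responding to reducing substances other than phenols. Hot drying could generate some, but sugars and most browning products enter oil poorly, and they would need to supply about 350 mg/kg of equivalents to erase the difference. I think that is unlikely, although individual phenolics do give different responses, so the figures remain hydroxytyrosol equivalents.

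I would conclude that 350 mg/kg is a credible conventional benchmark for these olives, and that dehydration followed by pressing gives oil with about twice the total phenolic content by this assay. Both figures are per kilogram of oil, so this is not simply concentration through loss of fruit weight. Reduced loss into water is a plausible main cause, perhaps helped by less enzymatic oxidation, but the comparison covers the two whole processes and does not isolate those contributions. Chromatography would show which phenolics increased.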